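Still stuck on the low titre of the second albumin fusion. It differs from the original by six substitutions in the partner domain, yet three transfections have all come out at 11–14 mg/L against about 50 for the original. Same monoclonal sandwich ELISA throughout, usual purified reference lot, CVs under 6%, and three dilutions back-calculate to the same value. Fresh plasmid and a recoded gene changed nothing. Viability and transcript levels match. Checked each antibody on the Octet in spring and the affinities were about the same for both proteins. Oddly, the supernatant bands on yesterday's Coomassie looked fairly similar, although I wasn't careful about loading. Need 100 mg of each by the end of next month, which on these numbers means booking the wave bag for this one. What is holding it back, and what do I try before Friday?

Possibly nothing is holding it back. The similar bands suggest your ELISA under-reads the variant, as a fourfold gap should show even with casual loading. I assume your reference is the original protein. Tight CVs and agreeing dilutions can't reveal a constant bias, and the Octet tested each antibody alone. Once captured, the variant may present its detection epitope less well, perhaps through a change in shape.

1. Today, run equal volumes of both supernatants in twofold dilutions on a gel, alongside mock supernatant and 0.1 to 1 µg of reference. At 10 µL per lane, the ELISA predicts 500 versus about 125 ng.
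2. Purify 20 to 50 mL of each on albumin affinity resin, check the flow-through, and quantify by A280. This gives you the yield that matters for planning.
3. Run dilution series of both purified proteins in mock supernatant on one ELISA plate, today if any Octet material remains. Divide apparent by known concentration to get each response factor. About 0.25 for the variant and 1 for the original would explain the whole gap. From now on, read each against its own standard. If the factor is constant across dilutions, divide your old titres by it.

Only if the gap survives these checks is poor folding or secretion next, given the matching transcripts. Compare lysate and supernatant by Western, and try 32 °C from the day after transfection.

Hold the wave bag provisionally until Friday. At 70% recovery, 100 mg needs about 3 L at 50 mg/L, against 12 L at 12 mg/L.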